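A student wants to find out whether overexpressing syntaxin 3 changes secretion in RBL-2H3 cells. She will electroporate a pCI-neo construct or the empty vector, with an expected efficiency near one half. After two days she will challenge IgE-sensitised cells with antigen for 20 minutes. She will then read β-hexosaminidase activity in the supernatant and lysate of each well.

**1. What should she add to her plan, and why?**

She should treat both cultures with G418 for the day before the assay. A whole-well measurement on partly transfected cells can miss a real effect, and this short treatment raises the expressing share to around 90%. It also increases transgene protein in the pooled lysate. The gain in signal most likely comes from eliminating untransfected cells, but survivors may also carry more plasmid or express more strongly. She therefore cannot get the same answer by multiplying an unselected result by a purity factor.

**2. How should she carry it out?**

She first confirms that both plasmids have a mammalian neomycin-resistance cassette. Since survivor yield is uncertain, she electroporates at least twice as many cells as usual. She allows 24 hours of recovery, then gives both cultures 0.6 mg/ml G418 for the next 24 hours, sensitising with IgE as normal.

At 48 hours, she washes the cells and assays equal numbers of viable survivors in replicate, with and without antigen. After correcting for blanks and volumes, she calculates percentage release as 100 × supernatant activity ÷ (supernatant activity + lysate activity). Selected controls remain responsive to antigen, and typically release under 3% spontaneously in 20 minutes. She subtracts spontaneous release and compares construct with control.

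**3. Is this certain to reveal an effect?**

No. Under these conditions, enrichment is established for EGFP and a stronger functional effect for Munc13-4, but syntaxin 3 may behave differently or have no effect. She can split both transfections into treated and untreated dishes, then compare survivor counts, positive fractions and release. That shows whether selection helps, without explaining why. Poor enrichment calls for titrating G418 or improving delivery before accepting a negative result. Unless the effect is already clear in untreated cells, she should select both cultures.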